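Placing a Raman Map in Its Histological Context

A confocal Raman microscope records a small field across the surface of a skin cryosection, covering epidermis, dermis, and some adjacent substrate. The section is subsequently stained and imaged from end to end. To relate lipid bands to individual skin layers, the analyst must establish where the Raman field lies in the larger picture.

The usual first attempt is to slide one cluster map over the other and maximize mutual information (MI). Because MI is blind to what labels mean, dermis falling neatly on bare substrate earns credit, and partly empty windows can win. A separate background class does not remove that credit.

Mark empty pixels in both images, using unnormalized Raman signal and near-white color after correcting the stain for the substrate. Cluster the remaining pixels at a common pixel size. At every offset, calculate MI over all labels, the share b of pixels empty in both images, and the share m empty in only one. Then select the maximum of restricted mutual information:

RMI = MI + m·log₂(1−α) + b·log₂(1 + αm/b).

Express MI in bits, begin with α = 0.25, and omit the last term when b is zero. The added terms discourage pairing tissue with substrate without dictating which tissue classes correspond.

Experience with this score comes from infrared images, so try it first on a Raman field of known position, and inspect how the layers overlay.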